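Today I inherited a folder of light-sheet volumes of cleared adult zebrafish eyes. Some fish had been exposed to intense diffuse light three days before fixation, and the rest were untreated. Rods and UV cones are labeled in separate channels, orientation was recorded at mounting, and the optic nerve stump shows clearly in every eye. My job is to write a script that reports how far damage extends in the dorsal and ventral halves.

The stump would make a convenient origin, but it is ventral of center in this species. A horizontal plane through it would put the central damage band in the dorsal compartment, even if most of the band belongs to the ventral half. Having every voxel will not protect me from getting the rod answer backward.

I will reslice each eye dorsoventrally at matched anterior, central and posterior levels, then fit a curve along the retina from the ventral margin to the dorsal margin. Half its length, m, sets the boundary.

In each channel, the script needs the lesion's start, a, and end, b, along that curve. UV cones should give abrupt edges. For rods, I will require at least a 50% signal drop against position-matched controls. Ventral extent is then max(0, min(b, m) − a), and dorsal extent is max(0, b − max(a, m)), each reported as a percentage of m and compared within fish.

I will also rerun with m displaced by the tracing error, since a narrow band's ratio can swing considerably.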